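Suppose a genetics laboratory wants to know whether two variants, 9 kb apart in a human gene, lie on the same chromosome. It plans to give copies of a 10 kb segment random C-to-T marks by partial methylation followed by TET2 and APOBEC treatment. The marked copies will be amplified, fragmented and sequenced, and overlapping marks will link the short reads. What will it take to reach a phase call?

**Which step could leave the variants unlinked?**

The PCR after conversion could. Such long converted templates amplify poorly or not at all with standard dNTPs, leaving little that spans both variants.

**What should that PCR contain?**

Include 5-methyl-dCTP, even though marking is finished. It allows efficient amplification, for unknown reasons, and preserves the marks.

**How should the laboratory choose its mix?**

The evidence is one passing observation at one locus. Split a converted sample, matching total cytosine nucleotide, magnesium and cycling, and keep the additive if it strengthens the full-length gel band.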